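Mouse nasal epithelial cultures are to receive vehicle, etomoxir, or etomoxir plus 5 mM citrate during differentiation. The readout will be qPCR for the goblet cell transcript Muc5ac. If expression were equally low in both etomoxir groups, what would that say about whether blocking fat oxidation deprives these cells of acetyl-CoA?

Citrate's observed effect equals its rescue minus its own suppression. At 5 mM, even pH-corrected, it suppresses mouse airway differentiation transcripts, possibly through feedback on fat oxidation. Zero net change therefore cannot establish zero rescue.

Suppression varies between laboratories, so estimate it from citrate alone versus matched vehicle before assaying metabolites, and try lower doses if it appears.

A shortage also predicts that blocking cytosolic acetyl-CoA production, which can reduce ciliation, lowers Muc5ac. Rejecting that prediction requires verified depletion and trying knockdown or BMS-303141.

Treat equal expression as inconclusive and add both tests.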